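Can a reagent added just to adjust acidity end up changing your molecule? Peptide analysts find that it can. Triethylamine, a common base, may carry traces of acetaldehyde even when freshly distilled. This attaches to a peptide's amino end, making a form 26 daltons heavier that is easily misidentified. Anything in the vessel is a potential reactant, whatever the reason for putting it there.

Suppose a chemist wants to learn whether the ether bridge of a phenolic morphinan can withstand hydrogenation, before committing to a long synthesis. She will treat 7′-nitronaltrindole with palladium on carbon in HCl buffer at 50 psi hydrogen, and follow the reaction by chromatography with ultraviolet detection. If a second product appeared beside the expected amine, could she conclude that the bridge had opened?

Her inference allows the mixture only one kind of chemistry. When supporting ingredients react too, their products get credited to whichever process the experimenter had in mind. Her acid, like the peptide analyst's base, looks like a bystander, and an ultraviolet peak says little about which atoms have been gained. She could overestimate damage to the bridge and abandon a workable route.

The comparison has a limit. The peptide problem comes from a known impurity that can be scavenged, whereas here the acid itself can supply an atom, by a mechanism nobody has established. Despite the reducing conditions, this reaction can yield an amine bearing one chlorine, probably on its phenol ring. The evidence is slim, and the amount uncertain.

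So she cannot yet blame over-reduction. She should examine the crude by positive-ion LC-MS, where the intended amine appears at m/z 430.21 and a bridge-opened product two units higher. The chlorinated amine, 34 daltons heavier than intended, gives 464.17, with a partner at 466.17 about a third as tall. She should then run her test of the bridge on the free base, using acetic acid instead of HCl.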